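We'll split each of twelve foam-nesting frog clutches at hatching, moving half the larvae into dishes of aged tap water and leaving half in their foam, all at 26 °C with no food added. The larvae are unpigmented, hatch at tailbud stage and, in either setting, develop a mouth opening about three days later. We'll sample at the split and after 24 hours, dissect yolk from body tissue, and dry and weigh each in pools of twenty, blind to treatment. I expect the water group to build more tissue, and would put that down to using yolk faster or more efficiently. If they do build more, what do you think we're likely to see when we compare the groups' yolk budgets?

Extra tissue has to come from somewhere, so let's see whether yolk is the only source. Foam contains protein, and dishes grow microbes, but you finish sampling about two days before the mouth opens, so neither group can feed. Uptake across the skin from aged tap water should be negligible. Larvae in water might swell, but drying removes that difference. So a real tissue gain does mean more yolk used, more of it retained, or both.

Could the weighing treat the groups differently? Only one comes out coated in foam, and dried residue would count as larva. On the body, that would hide some of the water group's advantage rather than create it, though it could distort the budget. Then there's the dissection. Yolk sits inside cells at this age, so the boundary is approximate, and blinding won't help if more advanced larvae separate differently. But misassigned material cancels when you add the fractions, so total dry mass gives you a check that doesn't depend on the cut.

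Now, which route is likelier? Suppose, just for illustration, that the foam larvae use 100 units of yolk and build 70 of tissue. To build 20% more from the same yolk, the water larvae would have to cut their losses from 30 to 16, nearly halving them, at the same temperature and while probably moving more. Alternatively, they could use 120 units at unchanged efficiency. That is much easier to imagine, especially if water relieves crowding or improves oxygen supply and ammonia removal. Faster growth could raise efficiency a little by spreading maintenance costs over more tissue, but efficiency is a ratio of two small changes, so a modest shift will be hard to resolve even with twelve paired clutches.

So if they build more, I'd expect the water group to have less yolk left, similar or slightly lower total dry mass, and no clear difference in tissue gained per unit of yolk lost. That would point to faster yolk use. Go ahead as planned, giving both groups the same brief rinse before dissection.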